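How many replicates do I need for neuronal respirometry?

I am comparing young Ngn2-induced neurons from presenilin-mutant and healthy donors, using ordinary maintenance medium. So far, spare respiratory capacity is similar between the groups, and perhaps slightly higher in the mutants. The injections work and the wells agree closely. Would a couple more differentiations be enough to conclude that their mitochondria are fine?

More replicates won't help if your medium's antioxidants are covering up a defect. Switch every line, healthy donors included, to 2% B-27 minus antioxidants on day 5, and base your main analysis on those wells. Compare maximal/basal respiration at days 12 and 20. Don't stop at an early null, since Ngn2 alone can take until day 20 to show the drop, versus day 12 with miR-9/9* plus miR-124. Not every lab sees this, so carry some wells in complete B-27 and find out whether it holds for your lines.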